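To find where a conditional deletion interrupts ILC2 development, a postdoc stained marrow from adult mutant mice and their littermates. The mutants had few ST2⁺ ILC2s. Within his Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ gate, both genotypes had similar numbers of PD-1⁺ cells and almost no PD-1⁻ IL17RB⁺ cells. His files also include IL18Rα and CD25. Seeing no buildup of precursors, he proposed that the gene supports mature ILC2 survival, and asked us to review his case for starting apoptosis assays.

The survival explanation is premature, because his gate hides a stage where cells could be piling up. Developing ILC2s turn down α4β7 as they acquire IL17RB, and it remains low while PD-1 disappears. An arrest just before ST2 expression could therefore leave his plots looking alike in both genotypes.

He should reopen the files and delete the α4β7 gate. From live, single Lin⁻ CD127⁺ CD135⁻ cells, he should take ST2⁻ IL18Rα⁺ events, since IL18Rα outlasts commitment and fades only after ST2 appears. Plotting PD-1 against IL17RB then separates uncommitted progenitors (PD-1 alone), early committed precursors (both markers) and late precursors (IL17RB alone). For each mouse, he should multiply each subset's fraction of live cells by the live marrow count.

Excess late precursors alongside scarce ILC2s would point toward a block in the final transition. A shortage would suggest earlier trouble, while normal numbers would leave survival a reasonable hypothesis. Evidence for this stage order is limited, so he should also culture the late fraction from both genotypes and check whether it yields ILC2s.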